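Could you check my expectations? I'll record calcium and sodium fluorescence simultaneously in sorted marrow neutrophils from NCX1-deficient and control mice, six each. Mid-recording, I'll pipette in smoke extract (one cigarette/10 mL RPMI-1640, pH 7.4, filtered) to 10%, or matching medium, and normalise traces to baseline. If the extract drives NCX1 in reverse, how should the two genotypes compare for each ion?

NCX1 exchanges three sodium ions for one calcium ion, in a direction set by the two gradients and the membrane potential. In forward mode it lets sodium in and expels calcium. When intracellular sodium rises or the membrane depolarises enough, it reverses, bringing calcium in and sending sodium out. Removing a reversing exchanger should therefore shift the two signals in opposite directions.

Pipetting can itself disturb cells and open mechanosensitive channels such as Piezo1, which admit both ions. However, adding a tenth of the volume is a brief, mild disturbance shared by both genotypes, and your matching medium addition reproduces it. It would not explain a response specific to the extract, and entry through those channels alone would push both ions upward together. Comparing extract with medium within each genotype already accounts for it.

For calcium, expect a larger rise in control neutrophils and a blunted rise in NCX1-deficient cells, with a lower peak or plateau and a smaller area under the curve. Some response will probably remain, because store release and other entry channels are still available.

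For sodium, expect the deficient cells to sit higher than controls after stimulation, because they have lost a route for sodium exit. If the extract first drives sodium in, which is a common trigger for reversal, both genotypes will show a rise, but it will be larger or more sustained in the deficient cells. If little sodium enters, controls may dip below baseline while deficient cells stay nearly flat. The sodium difference will probably be the subtler one, since it occurs against a millimolar background, whereas resting calcium is roughly 100 nM.

Taking each mouse as one replicate, less calcium and more sodium in the deficient cells is the pattern that supports reverse exchange.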